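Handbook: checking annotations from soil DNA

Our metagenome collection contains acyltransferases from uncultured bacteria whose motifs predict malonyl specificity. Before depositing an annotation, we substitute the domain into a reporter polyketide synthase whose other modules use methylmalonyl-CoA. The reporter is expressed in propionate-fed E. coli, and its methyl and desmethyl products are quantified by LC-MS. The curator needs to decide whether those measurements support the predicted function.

1. Enter propionate-only results as undetermined. The host offers plenty of methylmalonyl-CoA and little malonyl-CoA, so a correctly annotated domain can make a large excess of methyl product.

2. Retest in a strain expressing Rhizobium trifolii MatC and MatB. The first admits malonate and the second converts it to malonyl-CoA. With feeding, this can change the ratio by two orders of magnitude and reverse the call.

3. At OD600 0.6 in rich defined medium, chill to 18 °C and add 0.1 mM IPTG, 20 mM neutralized sodium malonate and 20 mM propionate, which supplies the remaining modules. Extract after six days.

4. Run both strains with and without malonate, recording both titres and their molar ratio. Extra desmethyl product that requires both genes and feed points to limited supply.

5. Annotate from the supplemented strain, stating host and feed, because the readout reflects the whole module and its surroundings.

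6. Before challenging a prediction, verify increased malonyl-CoA by LC-MS. Experience across domains is thin, and poor folding or ketosynthase gatekeeping can also suppress the expected product.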